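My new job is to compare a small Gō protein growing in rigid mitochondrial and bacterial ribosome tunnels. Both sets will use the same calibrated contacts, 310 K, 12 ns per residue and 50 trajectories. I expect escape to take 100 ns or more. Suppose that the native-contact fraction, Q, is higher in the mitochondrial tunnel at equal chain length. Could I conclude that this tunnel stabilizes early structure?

Identical settings look fair, but I'd be filling two differently shaped channels at one brisk rate. A channel that is fed faster than it drains develops a backlog, and the one that drains more slowly develops more. A difference in packing can therefore arise with no difference in what is stable.

Draining here means the chain diffusing toward the exit, and 12 ns is well below my expected escape time. If the mitochondrial tunnel passes the chain more slowly, its Q could be inflated more. I'd be crediting the ribosome with an effect of my own clock. That's only a suspicion, as the evidence for this artefact is narrow and I don't know how these geometries will behave.

Still, growth that is too rapid can increase native contacts, probably by crowding residues, even for proteins that fold after release. I couldn't draw the conclusion until the interval allowed for transport in both tunnels. I'll repeat each at 120 ns, with 50 independent trajectories, and compare mean Q and its uncertainty at every length, going on to 1,200 ns if either profile moves. I'll also count residues inside each tunnel, which should be more numerous in fast runs if there is a backlog. I'll interpret only a difference that survives at an interval where both tunnels match their tenfold slower profiles.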